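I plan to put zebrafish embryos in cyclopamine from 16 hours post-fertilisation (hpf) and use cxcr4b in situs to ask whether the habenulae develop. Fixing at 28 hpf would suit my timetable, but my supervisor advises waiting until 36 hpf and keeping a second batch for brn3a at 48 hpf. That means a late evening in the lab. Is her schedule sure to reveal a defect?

Yes, for this treatment. Cyclopamine from 16 hpf causes habenular loss, and staining at those later stages clearly distinguishes affected embryos from controls. The advice rests on that separation, and not on a direct comparison of the two timetables.

At 28 hpf you would have almost nothing to lose from the picture, because normal embryos show either no recognisably habenular cxcr4b or a few cells on the left. What you would see in controls is a pair of patches beside the midline, which are easily mistaken for habenulae. They are thought to be pineal projection neurons. They persist in smo b641 mutants despite defective Hedgehog signalling, so you would risk seeing the same reassuring pair in your treated dish and calling the drug ineffective.

Here is how to run it.

1. Divide a clutch between cyclopamine and vehicle at 16 hpf, with enough embryos for two collections.
2. Fix the first batch at 36 hpf. Match treated embryos and siblings by developmental stage, since simple delay can resemble loss.
3. Perform an ordinary cxcr4b in situ. One probe is sufficient.
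4. Check that vehicle controls have habenular signal and that treated embryos have eye signal, even if it is fainter. If either is missing, repeat the batch.
5. Score the lateral habenular domains, keeping the pineal between them out of the score. Record reductions as well as absences, especially if you add later treatment times, which can give partial loss.
6. Fix the second batch at 48 hpf and stain for brn3a, using the tectum to verify the stain. Do this even if cxcr4b looks normal, since progenitor signal alone does not show that neurons form.

An empty domain will not tell you whether progenitors never arose or arose and disappeared, but you only need to know whether development is disrupted. Book the late evening and collect both stages.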